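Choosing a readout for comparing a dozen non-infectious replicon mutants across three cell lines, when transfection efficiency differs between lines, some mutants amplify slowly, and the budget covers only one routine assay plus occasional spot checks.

I'd use a luciferase time course, normalising each mutant to its own signal about four hours after RNA transfection. For most positive-strand replicons, that early reading mainly reflects translation of input RNA, so it corrects for delivery without a second assay.

NanoLuc is a good default because it is small and sensitive enough for weak mutants. Split each transfection across white 96-well plates and harvest at 4, 24, 48 and 72 hours, adding 96 hours for slow mutants. Use triplicate wells and three independent transfections, with wildtype and polymerase-dead controls in every line. Express each normalised curve relative to the dead control, then compare with wildtype in the same line. Compare the rising portions, since slow mutants can catch up once wildtype plateaus.

Pilot the two controls first. If they already differ at four hours, move the baseline earlier. If your reporter needs a subgenomic promoter, there will be little input signal, so normalise to a co-transfected firefly mRNA instead.

Other readouts win in particular cases:

- Secreted luciferase saves cells and plates because you can resample each well, provided you replace the medium each time.
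- Flow cytometry is better if your constructs already carry GFP, or you need to separate the fraction of positive cells from their brightness.
- RT-qPCR is best if a reporter impairs replication, although leftover input RNA can mask weak mutants.

Spend the spot checks on RT-qPCR of wildtype, the dead control and two or three surprising mutants, to confirm that light tracks RNA. If a mutant rises late, or fails in one line but looks normal in another, also sequence an RT-PCR product from that RNA after DNase treatment and check the trace for wildtype peaks. Revertants can take over even without spread, and neither light nor RT-qPCR distinguishes them from the mutant. Freeze lysates so each time course can be read together, and keep bright wells away from dim ones.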